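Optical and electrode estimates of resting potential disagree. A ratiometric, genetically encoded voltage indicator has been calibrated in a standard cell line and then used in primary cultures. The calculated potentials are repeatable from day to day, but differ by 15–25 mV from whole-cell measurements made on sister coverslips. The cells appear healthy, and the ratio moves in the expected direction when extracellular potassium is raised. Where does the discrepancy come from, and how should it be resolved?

The likeliest cause is that the calibration doesn't transfer. Intracellular indicator, autofluorescence and fluorophore maturation differ between cell types, shifting the ratio reproducibly while preserving the potassium response. The electrode may also contribute, so work in this order:

1. Check the liquid junction correction. Uncorrected potassium gluconate recordings read about 15 mV too positive.
2. Subtract background and autofluorescence in each channel, and analyze only membrane pixels.
3. Image while patching. A ratio shift on or after break-in suggests seal leak or dialysis, so use perforated patch with seal resistance at least ten times input resistance.
4. Recalibrate in about ten primary cells, clamping from −100 to +40 mV with matched optics and temperature, then validate on fresh cells. For ASAP-type indicators, this also covers differences in Kir2.1 between cell types. The channel can distort their ratio when overexpressed, though its effect at native levels is unknown.

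If the cells clamp poorly, calibrate using gramicidin and graded potassium in sodium-free NMDG solutions.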